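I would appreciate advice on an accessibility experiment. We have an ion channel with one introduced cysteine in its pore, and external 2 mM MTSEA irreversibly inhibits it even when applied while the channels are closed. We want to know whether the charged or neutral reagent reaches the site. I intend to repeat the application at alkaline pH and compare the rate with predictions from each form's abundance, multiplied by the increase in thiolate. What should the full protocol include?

Your only concentration is 2 mM, which may be high enough to nearly saturate modification. If reagent binds and then waits for a slow conformational change, the time constant has a floor:

τ ≈ τmin × (1 + K/C)

Here C is the active species' concentration, and K gives half the maximal rate. Near the floor, losing nine tenths of that species may only halve the rate. Additional thiolate may scarcely help, because the cysteine still has to become exposed. Both factors in your prediction could therefore mislead you.

1. Measure at 2 and 0.1 mM total MTSEA at both pH 7.4 and 9.5. This is the essential addition, because dilution at fixed pH separates saturation from changes in chemistry.
2. Interleave reagent and control sweeps to correct for rundown. Read inhibition after washout to exclude reversible block, and put cysteine inside to scavenge reagent that crosses the membrane.
3. For 2 mM at pH 9.5, provisionally double your present time constant and expose for four to five times that value. Continue if there is no plateau, and allow longer for dilute solutions.
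4. Measure each final solution's pH and calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Relative to pH 7.4, it falls tenfold at 9.5 but thirtyfold at 10.0.
5. Plot τ against 1/C once for each species, leaving the intercept free. The intercept estimates τmin, and slope divided by intercept estimates K.
6. Favor the species that brings every condition onto one rising line. Check the rank order too, since one very dilute point can make a poor fit look convincing.

Support for this behavior is narrow, and the conformational explanation is unproven, so rely on your own site's values. A negligible intercept justifies bimolecular scaling. If neither species fits, investigate cysteine ionization, reagent hydrolysis and pH-dependent gating.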